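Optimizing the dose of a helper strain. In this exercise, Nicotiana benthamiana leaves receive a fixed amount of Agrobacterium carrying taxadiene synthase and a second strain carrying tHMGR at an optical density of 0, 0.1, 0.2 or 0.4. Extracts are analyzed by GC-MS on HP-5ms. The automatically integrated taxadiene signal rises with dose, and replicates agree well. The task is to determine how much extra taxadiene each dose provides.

Leaves of this species respond to tHMGR by accumulating a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Software can merge the two, so a tidy dose response may occur while taxadiene stays flat. Agreement among replicates says nothing about which compound is rising.

Repeat the dose series with empty vector in place of the synthase, and record full spectra for both series. A signal that climbs without the synthase comes from the host. Confirm it by extracting m/z 218, 203, 175 and 147, the ions that set it apart. Expect them to crest about 0.1 minute before taxadiene, although the spacing depends on conditions.

Next, combine a synthase-only extract with the highest-dose tHMGR-only extract. Modify the temperature program or stationary phase until this test sample shows two resolved peaks, then reanalyze the series. Plot only the peak that depends on the synthase and matches a complete taxadiene spectrum. Do not substitute subtraction of one series from the other, because the synthase might alter the host compound's level. Unresolved peaks leave the dose effect unknown.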